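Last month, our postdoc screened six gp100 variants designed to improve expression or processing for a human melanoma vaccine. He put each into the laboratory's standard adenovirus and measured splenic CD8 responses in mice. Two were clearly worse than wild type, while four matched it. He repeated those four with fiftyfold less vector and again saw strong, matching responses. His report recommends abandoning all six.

The recommendation is premature for the four that tied. Lowering the dose was reasonable, but it may have reduced only the number of antigen-producing cells, leaving each with a surplus of gp100. A real improvement could stay invisible at both doses. How large an improvement can be missed is unknown.

He should remake those four and wild type as mRNA in lipid nanoparticles. An intramuscular prime and boost at 1.5 µg is a sensible pilot, adjusted until wild type falls clearly between background and the adenoviral response.

For group size, he can use n ≈ 16(s/log10 F)². A log10 standard deviation, s, of 0.3 and a target fold gain, F, of two require about sixteen mice, before allowing for multiple comparisons. Any variant meant to act within antigen-presenting cells also merits a donor-paired comparison in human dendritic cells.

He should abandon a tied variant only when these tests also exclude a worthwhile gain over wild type. Repeatable winners that hold their own in the intended vector should proceed to folding checks and tumour challenge.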